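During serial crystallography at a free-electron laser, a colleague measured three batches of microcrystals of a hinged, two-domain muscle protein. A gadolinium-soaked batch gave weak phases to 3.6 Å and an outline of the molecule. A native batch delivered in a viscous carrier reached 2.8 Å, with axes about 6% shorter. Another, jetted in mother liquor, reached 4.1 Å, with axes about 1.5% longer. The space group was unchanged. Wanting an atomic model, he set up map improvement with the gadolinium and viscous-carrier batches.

Pairing the phased data with the sharpest, most different set is the usual choice, but it assumes that the molecule keeps its shape. The carrier may have dehydrated these crystals and bent the hinge, which a rough mask and one averaging operator cannot accommodate. Serial collection does not change that requirement.

He should average with the mother-liquor batch first. After checking its I/σ and half-set agreement, he should resolve any indexing ambiguity consistently across batches. He can then density-modify the gadolinium map, mask provisional helices, and run cross-crystal averaging with the native amplitudes and sigmas, refining from an almost unchanged molecular position.

Once the folds emerge, he should excise the two domains' densities and place them individually in the 2.8 Å data by molecular replacement. If they adjoin and their combined phases make both interpretable, he can build and check Rfree.

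This strategy is thinly tested, and 6% is no fixed limit. He can judge it by whether the closer batch gives more continuous density than his original pairing.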